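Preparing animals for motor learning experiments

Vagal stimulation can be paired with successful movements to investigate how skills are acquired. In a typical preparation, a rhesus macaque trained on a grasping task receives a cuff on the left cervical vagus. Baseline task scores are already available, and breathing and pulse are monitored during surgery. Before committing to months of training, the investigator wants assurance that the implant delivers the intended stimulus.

That assurance begins with dissection. The sympathetic trunk often adjoins or joins the rhesus vagus, so conventional placement around intact epineurium can capture both. Trace the trunk, divide any shared covering without injuring fascicles, and leave the trunk outside the cuff.

Impedance cannot confirm exclusion. With the animal breathing spontaneously under propofol, apply 30-second trains, as shorter ones may miss the delayed response. Respiration should reproducibly slow by over a fifth while the pulse barely changes. Cardiac acceleration, though a thinly documented warning, warrants inspection, reseating and retesting. Its absence cannot guarantee purely vagal stimulation.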